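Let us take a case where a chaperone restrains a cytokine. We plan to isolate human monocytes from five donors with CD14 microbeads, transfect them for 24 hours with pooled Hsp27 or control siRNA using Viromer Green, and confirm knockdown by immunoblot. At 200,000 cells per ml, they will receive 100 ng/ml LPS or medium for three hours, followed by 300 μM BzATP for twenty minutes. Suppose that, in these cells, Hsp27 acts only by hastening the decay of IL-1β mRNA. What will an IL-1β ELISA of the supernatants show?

We can follow the cytokine through its two steps. LPS acts through TLR4 to induce IL-1β mRNA and build up pro-IL-1β inside the cell. BzATP then opens P2X7 channels, and the resulting potassium efflux activates NLRP3 and caspase-1, which cleaves the precursor and allows its release. If Hsp27 only hastens decay of the message, depleting it lets each transcript last longer, so more precursor accumulates over the three hours. The processing machinery is unchanged but has more substrate to work on.

We might wonder whether transfection itself primes the monocytes, since they can sense foreign RNA and particles. To create a false knockdown effect, however, the Hsp27 pool would have to stimulate them substantially more than the control siRNA does. Both groups receive the same reagent and the same kind of RNA for the same time, and we have no particular reason to expect such a difference. Any priming begun a day earlier should also be small beside a fresh 100 ng/ml dose of LPS, and our wells given medium followed by BzATP would reveal it directly. We can therefore read the difference between the LPS-treated groups as the effect of knockdown.

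The size of that difference will depend on how completely we deplete Hsp27 and how much it shortens the life of the message, so we cannot assign a fold change. Absolute concentrations will vary considerably among our five donors, and we should compare the two siRNAs within each donor.

The ELISA will show little IL-1β without LPS, strong release after LPS plus BzATP, and more IL-1β from the stimulated Hsp27-knockdown cells than from their control-siRNA counterparts.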